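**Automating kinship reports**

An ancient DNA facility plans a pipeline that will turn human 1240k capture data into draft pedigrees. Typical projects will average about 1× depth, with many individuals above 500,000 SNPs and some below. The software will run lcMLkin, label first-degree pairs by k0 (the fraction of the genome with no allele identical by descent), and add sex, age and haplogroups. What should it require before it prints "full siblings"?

The label should require support from sharing along the chromosomes. An occasional parent–child pair enters lcMLkin's sibling cluster despite ample SNPs and correct placement of other pairs, and an automatic report would then lose a generation. Genotype errors resembling unshared DNA may be responsible, or the fault may lie in one sample, such as slight contamination.

For individuals reaching 500,000 SNPs, the pipeline should run GLIMPSE on each separately, followed by ancIBD, and chart segment count against summed length for segments exceeding 12 cM. Near-complete sharing in roughly one segment per autosome indicates parent and child. More fragmented sharing of about three quarters indicates siblings.

Unclear pairs should receive a BREADR mismatch plot in 1 Mb windows, displayed with trusted pairs of both types at comparable coverage. Supposed siblings with a level trace go to an analyst. Samples under the SNP threshold get this plot alone, which may prove less decisive for them.

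When both checks contradict k0, the draft should tentatively follow them. Print "full siblings" only when the patterns, biological details and other relatives agree, and make "first degree, type unresolved" the default for unsettled pairs.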